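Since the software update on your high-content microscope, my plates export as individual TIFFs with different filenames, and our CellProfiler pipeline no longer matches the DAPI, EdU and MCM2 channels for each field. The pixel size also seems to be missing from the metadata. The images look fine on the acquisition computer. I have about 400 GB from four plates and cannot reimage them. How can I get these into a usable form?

This should be fixable without reimaging, as most likely only the naming and metadata have changed. Back up the originals first, including any XML or index files.

- In CellProfiler's Metadata module, update the filename expression to extract plate, well, field and channel.
- In NamesAndTypes, assign DAPI, EdU and MCM2 by channel, then match by plate, well and field. Check visually, since channel numbering may have changed.
- Read the pixel size on the acquisition computer, or calculate camera pixel size times binning divided by total magnification. CellProfiler measures in pixels, so you can convert afterwards.

Test one well before running everything. If the TIFFs are 8-bit, RGB or missing identifiers, re-export at native bit depth, as OME-TIFF if available, or send support a few filenames and your software version.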